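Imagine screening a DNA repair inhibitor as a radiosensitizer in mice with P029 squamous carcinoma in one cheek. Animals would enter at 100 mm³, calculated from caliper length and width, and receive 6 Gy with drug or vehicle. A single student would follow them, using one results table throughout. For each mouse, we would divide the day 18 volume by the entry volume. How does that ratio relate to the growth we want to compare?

Let V be starting CT volume, G its growth, and B the caliper's starting excess. In irradiated P029 cheeks read by one person who sees earlier results, calipers register about 0.6G. The measured ratio is then roughly 1 + 0.6G/(V + B), whereas CT gives 1 + G/V. At readings near 100 mm³, V is often almost zero, so B dominates the denominator and growth is badly understated.

Your lab's offset is unknown, so check whether entry readings detect tumor at all. Shuffle entry-stage mice among vehicle-injected mice. Have someone ignorant of implantation and earlier results measure each cheek in two reshuffled rounds, giving zero when nothing can be felt. Repeatable separation may support blinded enrollment. With overlap, try randomizing on cone-beam CT volumes from automated left-right comparison, though better drug-effect estimates have yet to be shown.

Why would calipers behave this way? The likeliest explanation is that they enclose normal muscle, the calculation ignores depth, and the reader anticipates the number. Whichever way the check turns out, obtain or verify baselines by imaging before calculating the ratio.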